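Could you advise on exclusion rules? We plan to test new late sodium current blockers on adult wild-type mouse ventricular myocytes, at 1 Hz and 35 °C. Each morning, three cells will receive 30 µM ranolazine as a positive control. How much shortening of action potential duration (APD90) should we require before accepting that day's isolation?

Your rule assumes that a blocker's net effect follows its advertised action. If it also disturbs another process behind the readout, sound samples can respond backwards. Bafilomycin, for example, should make proteins collect in lysosomes by stopping digestion, yet can leave them in the Golgi, probably by stalling their departure.

For you, effects on repolarizing currents could conceal successful block, and you would throw away good isolations. Indeed, 30 µM ranolazine prolongs mouse APD90 while inhibiting late current. It presumably acts on other currents, since its familiar off-target, IKr, is negligible in mice.

Make 10 µM eleclazine your control. It is more selective and shortens APD90 even in wild-type cells. Confirm block by voltage clamp, then set your threshold from pilot percentage changes against time-matched vehicle.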